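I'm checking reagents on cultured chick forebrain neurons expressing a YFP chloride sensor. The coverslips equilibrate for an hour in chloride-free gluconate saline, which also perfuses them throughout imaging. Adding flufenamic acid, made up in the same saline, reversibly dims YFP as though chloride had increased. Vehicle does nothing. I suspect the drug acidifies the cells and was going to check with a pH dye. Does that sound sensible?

Yes, go ahead. A channel blocker can cause a true chloride increase when it depolarizes a neuron and pulls chloride from the bath through pathways that remain open. That requires chloride outside. Your cells have equilibrated without it and are continuously perfused without it, so no voltage change could produce that influx. You don't need membrane potential recordings to exclude it.

Acidification is the sensible first explanation, because protons also quench YFP. Load sister cultures that lack the sensor with a ratiometric pH dye, equilibrate them in the same saline, and repeat your vehicle, drug and washout sequence with identical timing. Look for a fall in pH that develops and reverses alongside the dimming. Compare its size with your sensor's pH calibration to see whether it accounts for the change.

Also image the drug solution over a cell-free area and check its absorbance at your wavelengths, as you would for any new reagent. If the optics are clean and the pH change matches, record the dimming as drug-induced acidification.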